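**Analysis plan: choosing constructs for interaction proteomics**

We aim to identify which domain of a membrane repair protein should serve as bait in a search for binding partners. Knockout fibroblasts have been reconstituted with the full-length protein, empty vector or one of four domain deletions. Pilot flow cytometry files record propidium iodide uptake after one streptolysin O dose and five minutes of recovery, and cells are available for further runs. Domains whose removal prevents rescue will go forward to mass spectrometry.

Selection depends on distinguishing full from partial rescue. A valley gate could make a necessary domain look dispensable by accepting a shifted dim peak or intermediate cells as repaired. The pilot conditions may also give slow lines time to catch up.

We will therefore rank constructs from new runs spanning 50–300 ng/ml, with 90 seconds of repair at 37 °C in calcium. Five-minute recovery will be secondary. Cells will be chilled before a fixed staining period.

After checking each line's baseline, we will lock the gate at the 99th percentile of viable no-toxin cells. The endpoint will be 100 × (P − P₀)/(100 − P₀), where P and P₀ denote percentages beyond the gate with and without toxin. Dim-peak medians and intermediate fractions will accompany it.

A domain will advance if its deletion reproducibly worsens resealing at doses where full-length cells begin to fail, provided calcium-free wounding is comparable. Because support for this scoring is mixed across laboratories, we will confirm shortlisted lines by imaging attached cells before starting proteomics.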